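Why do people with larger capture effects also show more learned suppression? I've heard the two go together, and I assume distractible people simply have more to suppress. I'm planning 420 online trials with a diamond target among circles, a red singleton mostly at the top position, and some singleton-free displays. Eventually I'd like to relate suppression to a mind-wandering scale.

They do go together, at around .6 when scored from the same trials. Your explanation may be part of the reason, but it isn't settled. Suppression is rare-position minus top-position response time, and capture is rare-position minus singleton-free time. Anyone whose rare-position mean is slow by chance gains on both. That shared noise has to contribute, and it could account for much of the correlation.

Your bigger obstacle is that individual suppression scores are unreliable, however clear the group effect. Estimate reliability for both scores and your scale using 5,000 random splits and the 2r/(1+r) correction. Report it with and without the outliers that a minimum covariance determinant finds in odd and even scores. Expect only about a third of suppression's reliability to remain without them.

Should √(suppression reliability × scale reliability) be too small a correlation for your sample to detect, fix the measurement first. If reliability is adequate, give suppression and capture each their own half of the rare-position trials. Halving adds noise and can hide true overlap, so even if they now barely correlate, report both the raw mind-wandering correlation and the partial correlation controlling for capture.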